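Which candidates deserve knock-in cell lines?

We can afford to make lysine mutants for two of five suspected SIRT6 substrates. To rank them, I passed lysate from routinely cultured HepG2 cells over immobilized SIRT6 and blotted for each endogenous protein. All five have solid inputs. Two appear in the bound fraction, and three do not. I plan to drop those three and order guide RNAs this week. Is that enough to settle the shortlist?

First repeat the pull-down using cells given 10 mM nicotinamide for 24 hours before harvest, alongside vehicle-treated cells. Your present ranking could discard the very proteins you want. A substrate that is efficiently deacylated in the cell arrives in the lysate as product, which often binds poorly however solid its input looks. Meanwhile, a partner that binds regardless of acylation can top the list. Supplementing your old lysate with inhibitor will not restore missing groups.

Run both new lysates on SIRT6 and tag-only resin without added NAD⁺. For every candidate, calculate bound signal divided by input within each condition. Check that the cells tolerate treatment, and immunoprecipitate the candidates to see whether acylation rose, probing for more than acetylation.

Prioritize proteins whose acylation and capture increase together, but do not treat a remaining blank as an exclusion, because this strategy has little validation across substrates. Since nicotinamide also affects other sirtuins, test whether purified SIRT6 directly deacylates your favorites. Then order the guides.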